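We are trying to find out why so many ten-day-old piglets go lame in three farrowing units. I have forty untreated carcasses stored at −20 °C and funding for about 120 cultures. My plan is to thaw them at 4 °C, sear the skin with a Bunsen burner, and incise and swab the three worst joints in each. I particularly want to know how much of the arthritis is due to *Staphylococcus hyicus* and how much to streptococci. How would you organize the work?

I would make two changes.

Most importantly, disinfect with 70% alcohol before searing. With heat alone, over half your plates could be mixed, obscuring streptococci and exaggerating *S. hyicus*, which is a skin resident as well as a pathogen. Remove dirt, apply the alcohol and wait until it has evaporated. Set the bottle and wipes far from the burner, then flame for 2–4 seconds. Use a fresh sterile blade per joint, swab the synovium without touching the margins, and dispatch in Amies medium the same day.

Next, spend one culture per piglet on a normal-looking opposite joint, and take it before the two worst. You need it because perhaps a third of cultures will still be mixed. Compare each organism's frequency between the two groups, remembering that some controls may be infected. Trust moderate or heavy pure growth with matching lesions most.

The benefit of alcohol is not firmly established, so monitor mixed cultures as a fraction of joints sampled from the outset, by group and joint type. Watch toes and fetlocks especially. If the fraction remains high, consider aspirating new cases under sedation.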